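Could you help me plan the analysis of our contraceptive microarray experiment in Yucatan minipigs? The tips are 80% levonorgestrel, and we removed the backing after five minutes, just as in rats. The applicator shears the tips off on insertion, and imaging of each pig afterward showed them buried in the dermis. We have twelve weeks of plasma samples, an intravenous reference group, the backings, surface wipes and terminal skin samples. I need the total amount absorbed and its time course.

You can analyse this as a standard depot experiment. Removal time becomes a concern when poorly soluble, drug-heavy tips must hydrate before they let go of the backing. In living minipigs that can take days, and a schedule taken from rodents may leave almost nothing behind. Your tips separate mechanically, and you have seen them in place in these animals. Keeping the backing on longer would add no drug, so there is no reason for extra wear-time groups.

Here is how I would proceed.

1. Confirm the load from unused arrays of the same batch. Extract the backings and wipes, and subtract what you recover. Record the difference as the upper limit on the amount deposited.
2. Calculate the area under the plasma curve, or AUC, for each intravenous animal, extrapolated to infinity. Clearance is dose divided by that area.
3. Integrate each patch profile through week twelve. Multiply its AUC by mean clearance to estimate the amount absorbed, and divide by the load for the fraction. This assumes linear kinetics and little drug still circulating at the end.
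4. Deconvolve each patch profile against the intravenous response. Plot both the input rate and the cumulative amount, and check that the final amount is close to that from step 3.
5. Assay the application-site skin. Drug found there was deposited but has not yet been absorbed. If much remains, or plasma levels are still measurable, label your result as absorption through twelve weeks.
6. Add the absorbed amount to the drug in skin, backings and wipes, and compare the sum with the load. Report any shortfall as unaccounted for.

Present each animal separately alongside the group summary, including how long concentrations stayed above your target. Because the reference comes from different pigs, carry their variation in clearance into your uncertainty.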